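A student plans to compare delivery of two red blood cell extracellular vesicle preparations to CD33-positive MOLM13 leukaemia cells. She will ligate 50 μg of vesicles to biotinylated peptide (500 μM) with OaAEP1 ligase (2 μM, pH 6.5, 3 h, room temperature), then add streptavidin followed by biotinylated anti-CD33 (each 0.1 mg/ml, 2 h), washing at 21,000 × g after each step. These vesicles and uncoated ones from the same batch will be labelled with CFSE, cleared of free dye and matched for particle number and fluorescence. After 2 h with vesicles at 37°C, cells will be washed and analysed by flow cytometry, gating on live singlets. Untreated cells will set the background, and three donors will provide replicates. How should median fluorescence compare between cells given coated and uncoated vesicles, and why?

The first question is whether the coat will assemble. Fifty micrograms is roughly 10¹⁰ to 10¹¹ vesicles, which at a few hundred peptides each would carry about 5 to 50 pmol of biotin. Assuming 100 μl reactions, streptavidin supplies about 180 pmol and antibody about 70 pmol, enough for substantial coating. Free peptide could compete, since it starts at 50 nmol against roughly 0.7 nmol of streptavidin binding sites. Carryover of 1% would matter, but pelleting followed by two washes, each diluting around fiftyfold, leaves only picomoles or less.

Saturation could also limit the difference. At roughly 10⁴ CD33 molecules per cell, however, there is room for hundreds to thousands of multivalent vesicles. Binding and CD33 internalisation proceed over tens of minutes to hours, so two hours is adequate. Uncoated vesicles also enter cells, but rely on weaker contacts. A very high dose would narrow the gap as receptors fill, though it is unlikely to erase it.

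The conjugation itself might raise uptake through aggregation, surface changes or binding to Fc receptors on MOLM13 cells. To explain the whole difference, these effects would have to rival high-avidity binding to an abundant antigen. Ligation conditions are mild, these vesicles tolerate pelleting, and matching both particle number and fluorescence limits differences in dose and brightness. Fc binding may contribute, but probably as the smaller part. Identically processed vesicles bearing an isotype antibody would measure that share.

Median fluorescence should be clearly higher with coated vesicles, plausibly by a few fold as a rough estimate, while uncoated vesicles should still give a signal above untreated cells. Anti-CD33 holds vesicles at the cell surface and promotes their endocytosis, so each cell accumulates more CFSE. The signal includes both bound and internalised vesicles and does not by itself show cargo release into the cytosol.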